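A lysosomal inhibitor given for long enough to clearly block autophagic flux can also change the readout in cells that cannot form autophagosomes. In the amoeba Dictyostelium expressing the autophagosome marker GFP-Atg8, the proton pump inhibitor concanamycin B at 1 μM takes about two hours to clearly impair lysosomes and flux. That exposure also mildly changes the number of fluorescent puncta in the autophagy-null atg1 knockout. One hour leaves the null without a clear change, but does not clearly block flux either.

Flux is usually estimated from the extra puncta that accumulate with the inhibitor, so it is natural to choose a time that gives strong accumulation in wild type. But wild type alone cannot tell you whether the whole response depends on autophagy. The null may respond because the drug disturbs other processes, or because it blocks some Atg1-independent turnover of the reporter. Either way, a response in the null is not canonical autophagic flux, although it isn't established that this mild effect distorts wild-type comparisons.

A workable precaution is to pilot more than one exposure time in both wild type and a null carrying the same reporter. Choose an exposure long enough for measurable accumulation in wild type but shorter than one that affects the null, accepting that inhibition may be incomplete and flux estimates relative. For 1 μM concanamycin B, 1.5 hours is a usable compromise that gives the same qualitative answer as protease inhibitors when comparing infected and uninfected wild-type cells. It isn't established that the null is unaffected at 1.5 hours, or that this measures flux better than two hours.

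To check your own exposure, count puncta in the null and in wild type, with inhibitor and with vehicle, at your planned dose and time in independent repeats. Judge the drug-induced change rather than the raw count. The null's change matters if it is appreciable relative to the wild-type effect you want to interpret.

Whether the null responds similarly with other organisms, reporters, doses or inhibitors, or during starvation or infection, isn't established. Timing by wild-type accumulation is fine where the null barely responds. In Dictyostelium, one hour of EDTA-free protease inhibitor cocktail at 2.5 times the manufacturer's recommended concentration roughly doubles wild-type puncta with almost no accumulation in the null.

By default, include the null in your pilot. In Dictyostelium, start with that one-hour protease inhibitor treatment or with 1.5 hours of 1 μM concanamycin B, and do not extend the exposure just to get a larger wild-type signal.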